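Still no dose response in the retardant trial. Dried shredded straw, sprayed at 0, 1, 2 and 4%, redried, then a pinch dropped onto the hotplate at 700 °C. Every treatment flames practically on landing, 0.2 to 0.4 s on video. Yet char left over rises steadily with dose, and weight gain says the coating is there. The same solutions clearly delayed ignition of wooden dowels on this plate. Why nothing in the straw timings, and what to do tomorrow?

Most likely direct contact with a 700 °C plate is too severe for fuel this fine. The shreds reach ignition almost instantly, treated or not, so any delay is lost in the scatter of the drop and a few video frames. More replicates or faster filming are unlikely to help until you reduce the heating. The dowels heat slowly enough for a difference to show. Rising char says the retardant is working.

Two lesser possibilities remain. It may mainly reduce burning after ignition, as char promoters often do. Or the spray may have missed some shreds, which would light first and set the time, since weight gain only proves the average loading.

Plan for tomorrow:

1. Go through the existing videos for flame duration and height. Shorter, weaker flaming with dose would already give me a response.
2. Hold the straw off the plate on 2 mm wire mesh, about 1 cm up, aiming for 370 to 400 °C on a thermocouple at the empty mesh. That is only a starting point for this plate, so try untreated straw first. I want it to flame reliably after a few seconds, well clear of the time it takes to drop. If it still lights at once, I'll raise the mesh or step the plate down through 600, 550, 500 and 450 °C. If it only smoulders, I'll lower the mesh or fix a small pilot flame 1 cm above the straw. Then keep the setup fixed.
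3. Replace the pinch with a weighed portion, about 0.5 g, dropped into a ring on the mesh so packing is constant. Keep all the straw in one desiccator and let the temperature recover between runs, brushing off any residue.
4. Compare 0 and 4% first, five runs each, alternating. If they separate, the heating was the problem, and I can run all four doses with ten replicates in random order. Record ignition time, flame duration and residue mass, counting no flame by 60 s as a non-ignition.
5. If they still match, soak a batch in 4%, drain, redry and compare it with sprayed straw at similar weight gain. A delay only after soaking points to patchy coverage.

If ignition still doesn't shift, I'll light one end of a 20 cm strip of straw at fixed loading and measure spread rate and length burned, which is closer to what the retardant has to do anyway.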